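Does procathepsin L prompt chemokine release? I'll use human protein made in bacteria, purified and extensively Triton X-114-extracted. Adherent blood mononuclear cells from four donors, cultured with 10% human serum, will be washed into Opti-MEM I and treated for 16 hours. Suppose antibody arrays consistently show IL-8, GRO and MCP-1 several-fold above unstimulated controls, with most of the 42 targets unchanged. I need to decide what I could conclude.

Let's start in the bacteria, where our protein picks up endotoxin and lipoproteins, both able to induce these chemokines. During Triton X-114 extraction, both go mainly into the detergent phase, while soluble protein stays in the water. Could enough follow it? As a rough illustration, 0.01 endotoxin units per microgram, dosed at 1 µg/mL, gives about 1 pg/mL. Washing into Opti-MEM also leaves behind most of the serum LPS-binding protein and soluble CD14 that sensitise monocytes to such traces. We would probably need tens of pg/mL or more, so extensive extraction makes this a less likely explanation unless our dose is high.

A little detergent follows the protein too, but diluting a concentrated stock a few hundredfold should put it well below membrane-damaging levels. In the well, the proenzyme should remain largely unprocessed at neutral pH, although cells could take it up and activate it. We therefore know which form we added, without knowing which form acted.

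Now we follow the chemokines. They come from adherent cells, mostly monocytes. Some remain inside cells, bind surfaces or are consumed, and the rest accumulate for 16 hours. Those losses would tend to shrink an increase. Adherence and serum withdrawal cause some release themselves, but our controls share both. Finally, the array converts what remains into spot intensity, so several-fold brighter is only semiquantitative, and unchanged spots may simply be below detection.

We could conclude that the preparation consistently raises IL-8, GRO and MCP-1 release from these cells, with procathepsin L the likeliest cause. That would not identify a receptor or show whether proteolysis is needed. To firm up the attribution, we would measure endotoxin at the working dose and compare an identically extracted mock preparation, using ELISA to size the increases.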